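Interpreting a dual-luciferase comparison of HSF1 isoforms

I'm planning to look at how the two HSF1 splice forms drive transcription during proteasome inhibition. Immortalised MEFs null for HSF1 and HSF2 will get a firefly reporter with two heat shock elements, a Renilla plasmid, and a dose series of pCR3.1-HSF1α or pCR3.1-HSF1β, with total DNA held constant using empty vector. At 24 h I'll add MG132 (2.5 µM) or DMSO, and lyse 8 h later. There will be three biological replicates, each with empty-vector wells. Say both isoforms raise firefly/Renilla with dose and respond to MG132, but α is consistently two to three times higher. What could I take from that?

I first want to know what differs between the α and β wells besides the isoform's activity. Equal DNA doesn't guarantee equal protein, and Renilla corrects for transfection without reporting HSF1 abundance. To explain the whole gap, β would have to be at least roughly two to three times scarcer across the doses, and more so where the reporter begins to saturate. The constructs share a backbone and promoter and differ by only about 22 codons, so I have little reason to expect that much difference in synthesis. A poor plasmid preparation or faster turnover could do it, although a similar gap under MG132 weighs somewhat against proteasomal turnover. The dose series helps too, because a shortage of protein would shift β's curve sideways, whereas a lower plateau would point to weaker activity. I regard unequal abundance as the less likely explanation, though it limits any claim about activity per molecule.

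Then I wonder whether the normalisation really cancels. MG132 can change luciferase output independently of heat shock elements, and needn't affect firefly and Renilla equally. That could distort the absolute fold induction, but both isoforms receive the same drug and reporters, so it should largely cancel between them. To create the gap, one isoform would have to shift Renilla severalfold relative to the other, which is unlikely and would be visible in the raw counts.

I would conclude that each isoform can activate this reporter and respond to proteasome inhibition without HSF2 or the other HSF1 isoform, and that α gives two to three times more output per amount of plasmid. The likeliest reading is that α is the stronger activator in these cells. Before describing that as an intrinsic difference per molecule, I'd blot parallel lysates with an antibody against a shared HSF1 region.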